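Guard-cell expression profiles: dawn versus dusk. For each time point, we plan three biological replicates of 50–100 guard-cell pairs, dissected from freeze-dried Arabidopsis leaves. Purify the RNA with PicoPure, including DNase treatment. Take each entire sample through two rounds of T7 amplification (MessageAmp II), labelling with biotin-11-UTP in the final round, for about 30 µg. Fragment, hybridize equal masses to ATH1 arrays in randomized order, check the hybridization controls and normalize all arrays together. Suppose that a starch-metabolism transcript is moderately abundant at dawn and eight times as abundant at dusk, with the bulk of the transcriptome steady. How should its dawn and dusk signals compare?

An ATH1 probe set responds to the amount of biotinylated antisense RNA that binds its probes. Because equal masses are hybridized, the signal reflects a transcript's share of the amplified pool. With the bulk of the transcriptome steady, an eightfold rise in abundance is very nearly an eightfold rise in that share.

Two rounds of amplification could distort the proportions, since products shorten towards the 3′ end and some sequences copy better than others. However, the comparison is between the same transcript at two times, so sequence-dependent efficiency largely cancels, and ATH1 probes are themselves biased towards the 3′ end. Erasing the difference would require the transcript to amplify eight times less efficiently at dusk, which is implausible for essentially linear T7 amplification of matched samples. Random losses matter for transcripts present in very few copies, but a moderately abundant message pooled from 100–200 cells should be well clear of that limit.

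Background and cross-hybridization could also hide some of the change by adding signal at both times, as could saturation by capping the dusk value. A moderate starting abundance makes modest compression much likelier than loss of the difference. If there were no real change, these shared effects would leave the dawn and dusk signals about equal, rather than create a consistent rise.

The dusk signal should therefore be clearly higher, approaching eightfold, or three log2 units. Allowing for ordinary array compression, a rough expectation is five- to eightfold. The plan is suitable as written.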